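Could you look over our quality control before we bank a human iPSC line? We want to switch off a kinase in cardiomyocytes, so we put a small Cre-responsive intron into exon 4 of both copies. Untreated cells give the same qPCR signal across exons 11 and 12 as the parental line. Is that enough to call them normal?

Not yet. The inserted donor can splice straight to exon 5, dropping the rest of exon 4 from transcripts your assay still counts. At affected loci, some transcripts do this before Cre and essentially all afterwards. Labs report mixed outcomes and the frequency is unknown, so test your line.

Run qPCR across the native exon 4–5 junction in parental, untreated and Cre-treated cells. Express both assays as percentages of parental. A lower junction value supports skipping. Bank a design where losing that piece shifts the frame and creates an early stop.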